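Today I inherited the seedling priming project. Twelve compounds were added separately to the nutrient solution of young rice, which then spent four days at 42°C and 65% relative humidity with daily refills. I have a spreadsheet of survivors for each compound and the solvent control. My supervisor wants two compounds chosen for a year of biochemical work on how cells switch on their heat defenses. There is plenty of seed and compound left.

Most people would sort by survival and take the top two. But I need to ask what killed the controls. Over four hot days, leaves can spend water faster than roots replace it, even in a full tray. A compound that merely closes stomata could win, and we would spend a year studying the wrong process.

First I'll work out the drying demand. Vapor pressure deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa. With T at 42°C and RH at 65, that gives 2.9 kPa, over twice the value at 28°C.

The deciding step is to retest the promising compounds and solvent control at both 65% and near-saturated humidity. Humid air limits cooling, but I still expect it to save seedlings by sparing their water. I'll try three and four days first, since I learn nothing if everything lives or dies. Then I need three independent experiments, about 50 seedlings per group, replenished solution and ten days of recovery.

Alongside that, I'll collect leaves through at least 36 hours, as differences might not show during the first day. I'll take fresh weight, turgid weight after an overnight soak, and dry weight. Relative water content is 100 × (fresh − dry)/(turgid − dry). Stomatal conductance and density should help explain any water savings.

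Next I'll compare each compound's benefit over solvent at the two humidities. A benefit that fades in saturated air suggests water conservation. Compounds that still help are my candidates, and I'll check their heat shock protein induction within the first thirty minutes of heating.

I'm borrowing this reasoning from narrow genetic evidence, so I must verify it for chemical treatments. I'll log leaf and solution temperatures. If the drier group dehydrates and dies more without running hotter, water loss is the likely explanation. Then I can choose the two.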